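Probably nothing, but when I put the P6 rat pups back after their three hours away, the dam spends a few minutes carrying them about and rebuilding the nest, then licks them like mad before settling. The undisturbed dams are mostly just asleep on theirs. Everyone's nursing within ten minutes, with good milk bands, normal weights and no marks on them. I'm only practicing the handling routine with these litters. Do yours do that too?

Yes, that's normal reunion behavior. Rat dams typically retrieve the pups, fix the nest and give them a burst of licking after a separation, while undisturbed dams have no reason to wake up. Nursing within ten minutes, good milk bands and normal weights all say they're fine, so carry on.

Keep the pups warm while they're away, return them to the same corner each time, and leave the old nesting material in place. You'd only need to call the animal care staff if pups were left scattered and cold, had wounds, or stopped feeding or gaining.

While you're practicing, try noting time to retrieve and time to nurse. The extra licking is part of what separation does, so it's useful to be able to score reunions in the real experiment.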